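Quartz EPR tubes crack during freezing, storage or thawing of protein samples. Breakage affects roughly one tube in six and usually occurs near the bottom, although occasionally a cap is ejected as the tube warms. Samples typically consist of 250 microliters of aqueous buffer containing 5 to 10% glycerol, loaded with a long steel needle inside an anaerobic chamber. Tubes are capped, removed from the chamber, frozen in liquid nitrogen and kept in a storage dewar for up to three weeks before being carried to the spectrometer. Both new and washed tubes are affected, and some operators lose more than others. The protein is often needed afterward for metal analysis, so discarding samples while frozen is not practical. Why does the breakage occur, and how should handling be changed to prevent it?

The bottom cracks most likely come from freezing too quickly. When a tube is plunged, the top of the sample can freeze into a plug, and the trapped liquid then expands against the quartz. Differences in technique would explain the variation between operators.

Ejected caps point to a second cause: liquid nitrogen seeps in during storage and expands roughly 700-fold on warming, which can also burst the tube. Scratches from the steel needle make both failures more likely.

- Load through thin PTFE tubing or a long plastic pipette. Inspect tubes under bright light and retire any that are scratched or chipped.
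- Freeze from the bottom upward. Hold just the tip in liquid nitrogen until the vigorous boiling subsides, then lower it at about 1 mm per second so the sample can expand upward.
- Store tubes in the vapor phase, or upright with their mouths always above the liquid, including during refills. Transport them the same way or in a dry shipper.
- Before thawing, remove the cap while the tube is cold, and leave it in cold nitrogen vapor for several minutes so trapped liquid boils off gently. Vent tubes before they go into the cryostat too.
- Thaw from the top downward, so that meltwater is never confined beneath ice.
- Use 15 to 20% glycerol if the protein and its spectrum tolerate it, since this reduces freezing stress.

Treat every tube already stored submerged as potentially pressurized. Handle it behind a shield with a face shield and gloves, pointing it away from people. For metal analysis, thaw each inside an open, acid-washed polypropylene tube so that a cracked sample is recoverable, and include a buffer blank.

To confirm the cause, have each operator freeze buffer-only tubes by both methods and inspect them before storage. Immediate cracks implicate freezing technique or scratches, whereas failures only after submerged storage implicate nitrogen entry. If losses continue, try thicker-walled tubes.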